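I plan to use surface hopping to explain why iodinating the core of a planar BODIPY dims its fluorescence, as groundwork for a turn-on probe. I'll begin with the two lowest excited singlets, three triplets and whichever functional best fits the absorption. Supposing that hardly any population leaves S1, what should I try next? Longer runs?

Best answer: Longer runs help if the route is present but slow. A model trimmed and tuned around the lowest states may have excluded the route altogether, and waiting won't restore it.

Your five states will probably all be ππ*, with mutual spin–orbit couplings of a few cm⁻¹, so you could wrongly conclude that iodine does little. Couplings a hundred times larger involve its lone-pair nπ* states, roughly 2 eV higher. Adding roots alone is unsafe, since your absorption test will probably select B3LYP, which sinks these charge-transfer states by over 1 eV and so overmixes them.

Revise the state count and functional together. Find the nπ* and C–I σ* states with ADC(2), starting from ten singlets and ten triplets. Choose a functional that approximates their energies, with M06-2X and Tamm–Dancoff BHLYP as first candidates, even if the absorption fit worsens. Check some geometries bent out of plane too, since bending raises the couplings. Then rerun with the strongly coupled upper states included.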